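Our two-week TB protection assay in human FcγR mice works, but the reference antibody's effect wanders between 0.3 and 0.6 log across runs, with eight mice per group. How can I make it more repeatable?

Your assay may already be as repeatable as eight mice allow. With a typical SD of 0.25 log, the treatment difference has a standard error of about 0.13, so a true effect of 0.45 will routinely read between 0.3 and 0.6.

Replication helps most: 16 per group cuts that error by about 30%, and halving it takes 32. I'd pool two or three planned runs, each containing reference and isotype groups, and analyze log CFU with run as a block.

To trim scatter, use single-use aliquots from one antibody lot and one challenge stock, balance age, sex and chamber position, mix treatments within cages, and plate whole-lung homogenates in duplicate. Chart the reference effect alongside day-one counts, and investigate only sustained drift or clear outliers.

If you still need a wider window, a day-21 harvest with a second dose on day 10 may be worth piloting, since control burdens in these mice can be low at two weeks.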